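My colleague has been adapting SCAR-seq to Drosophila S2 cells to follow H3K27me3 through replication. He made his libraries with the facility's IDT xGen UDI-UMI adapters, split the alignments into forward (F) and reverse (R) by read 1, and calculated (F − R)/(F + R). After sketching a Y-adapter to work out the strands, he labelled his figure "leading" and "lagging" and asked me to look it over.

His labels are probably backwards. The sketch predicts that read 1 matches newly synthesised DNA, but with this particular adapter product, the opposite strand is reportedly sequenced. He should multiply his scores by −1, once, to obtain **(R − F)/(R + F)**. The asymmetry keeps its size while leading and lagging trade places.

Support for the reversal is limited to a note citing the manufacturer. Before trusting the fly figure, he should put a known sample through his workflow, such as H4K20me2 from mouse MCM2-2A cells, which must favour the leading strand.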